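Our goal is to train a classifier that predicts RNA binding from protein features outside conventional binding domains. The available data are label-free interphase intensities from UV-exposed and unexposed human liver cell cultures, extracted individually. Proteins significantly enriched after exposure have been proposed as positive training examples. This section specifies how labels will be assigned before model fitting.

Enrichment alone will not define positives. Irradiation increases free protein recovery beyond what separate controls capture, so the classifier could learn carryover instead of binding.

Before training, we will extract an equal mixture of SILAC-labeled exposed (CL) and unexposed (nCL) cells, giving both the same background. Abundant proteins whose bound-to-free ratio, (CL − nCL)/(2 × nCL), reaches 1 will proceed to immunoblotting. Positive labels will require RNase to strengthen the expected-mass band relative to a matched undigested aliquot. Unconfirmed proteins will stay unlabeled, since real binders can fail this test.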